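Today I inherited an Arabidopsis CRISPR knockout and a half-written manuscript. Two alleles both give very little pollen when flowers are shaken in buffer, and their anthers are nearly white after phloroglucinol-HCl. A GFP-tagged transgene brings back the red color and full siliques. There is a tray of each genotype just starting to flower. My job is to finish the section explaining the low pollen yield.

A quick draft would say "reduced lignification likely impairs dehiscence," and both halves could be false. The dye responds chiefly to coniferaldehyde residues, so white anthers may hold plenty of lignin. They may also open perfectly well and simply have little living pollen to give. Adding "likely" supplies no evidence, and neither does the GFP rescue, because the gene could act on walls and pollen separately.

I will sample at least three plants of each allele and of wild type.

My first question is whether the anthers open. I need buds and fresh flowers covering anther stages 11, 12 and 13, sectioned and stained with toluidine blue. I expect wild type to show a broken septum at 12 and a broken stomium at 13. Normal pollen numbers at 11 should not reassure me, as they can drop afterwards.

Equally important is what they hold. Shaking flowers cannot separate trapped grains from absent ones, so the Alexander stain goes on intact anthers. Purple means cytoplasm is present, and flattened green walls mean abortion.

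Then come the supporting checks. I will count nuclei in surviving grains with DAPI, expecting three, and try germinating them in vitro. I will clear anthers and record endothecium autofluorescence at 420–530 nm under the 405 nm confocal laser, leaving the settings untouched between genotypes. Dim walls would support less lignin. Bright walls would suggest different lignin, though proof would take chemistry.

For the seed phenotype, I will put wild-type pollen on knockout pistils, where failure would reveal a female problem too. Reciprocal crosses of heterozygotes with wild type will flag gametophytic effects if under half the progeny are heterozygous.

I will write "failed dehiscence" only if pollen is held in shut or late-opening anthers. Timely opening with collapsed grains gets "pollen abortion," with staining in its own paragraph. Until then, the draft says the cause is undetermined.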